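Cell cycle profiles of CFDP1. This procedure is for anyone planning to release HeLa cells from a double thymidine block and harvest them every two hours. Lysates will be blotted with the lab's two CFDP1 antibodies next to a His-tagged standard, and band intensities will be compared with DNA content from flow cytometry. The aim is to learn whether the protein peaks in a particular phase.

1. Before synchronizing, prepare control and CFDP1 knockdown cells, and verify the RNA loss. You need them because two antibodies can share a wrong band near the standard. In mouse cells, the 50 kDa signal is probably unrelated, and the protein appears around 45 kDa.
2. Blot equal loads with antibodies against unrelated regions, since these are unlikely to share an off-target. Stain total protein, because knockdown can alter housekeeping gene expression.
3. Add untagged recombinant protein as the position marker, because a tag can change migration.
4. Score each band, weak ones included, for loss with every antibody. Brightness does not establish identity.

Is this certain to work? No. The mouse assignment comes from a single knockdown line and blots that were not quantified, so your HeLa lanes must supply their own answer. They may show no band falling at all. In that case, leave the band unassigned and delay the time course. If one falls with every antibody under an even stain, measure that band through the cycle.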